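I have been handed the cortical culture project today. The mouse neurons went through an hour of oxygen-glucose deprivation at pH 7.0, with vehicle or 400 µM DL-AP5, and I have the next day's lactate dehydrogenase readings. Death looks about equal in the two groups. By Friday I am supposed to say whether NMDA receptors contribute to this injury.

Writing "no NMDA contribution" would overread these plates. The racemate's L-isomer, like glutamate, potentiates acid-sensing channel ASIC1a near pH 7.0. That might cancel protection, although cancellation is unproven.

I need to compare vehicle with 50 µM pure D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a, matching pH within 0.02. I'll also measure medium glutamate, since even clean blockers can raise it during deprivation and worsen ASIC-dependent death. Protection appearing only under ASIC inhibition would suggest a masked NMDA contribution. On Friday, I'll report only that DL-AP5 failed to protect.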